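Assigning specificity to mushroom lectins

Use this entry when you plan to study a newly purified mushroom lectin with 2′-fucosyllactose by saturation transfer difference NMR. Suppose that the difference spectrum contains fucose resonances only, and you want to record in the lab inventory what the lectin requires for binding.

The customary entry would be "fucose", but sugars without signals can still matter. For New Jersey polyomavirus VP1, silent galactose supplies roughly a third of the interface, and the visible sialic acid, as its methyl glycoside, doesn't detectably bind at 2 mM. Mushroom lectins may differ, so check first.

1. Run methyl α-L-fucoside, to test fucose unaided.
2. If it is blank, add the parent, to confirm active protein.
3. Run 3-fucosyllactose separately, to test the attachment position.
4. Enter "fucose" if the fucoside binds. Otherwise, list the intact glycan.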